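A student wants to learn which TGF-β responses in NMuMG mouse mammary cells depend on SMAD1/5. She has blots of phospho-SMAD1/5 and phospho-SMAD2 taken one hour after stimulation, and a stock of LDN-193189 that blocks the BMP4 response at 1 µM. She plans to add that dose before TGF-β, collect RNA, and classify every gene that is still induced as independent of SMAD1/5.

**Will her classification hold?**

Not reliably. This dose only partly reduces TGF-β-induced SMAD1/5 phosphorylation, so dependent genes may still respond.

**What could sustain the signal?**

One unproven explanation is that inhibited ACVR1 still presents SMAD1/5 to TGFBR1, which phosphorylates it inefficiently.

**What should she change?**

She should add 0.125–0.25 µM SB-431542 to the 1 µM LDN-193189. SMAD1/5 phosphorylation is more sensitive to this TGFBR1 inhibitor than SMAD2 phosphorylation is. Before collecting RNA, she should find the lowest dose that brings phospho-SMAD1/5 to baseline while leaving phospho-SMAD2 nearly unchanged.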